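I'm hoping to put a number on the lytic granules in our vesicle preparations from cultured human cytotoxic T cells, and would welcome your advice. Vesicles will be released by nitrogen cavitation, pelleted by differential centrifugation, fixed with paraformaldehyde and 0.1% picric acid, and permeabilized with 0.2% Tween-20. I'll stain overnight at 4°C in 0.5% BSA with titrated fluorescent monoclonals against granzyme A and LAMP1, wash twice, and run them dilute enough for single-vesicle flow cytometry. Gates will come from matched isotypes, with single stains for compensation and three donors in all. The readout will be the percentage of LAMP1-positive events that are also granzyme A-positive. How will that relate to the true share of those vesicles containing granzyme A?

My first thought is access, since granzyme A sits inside the granule and an antibody cannot cross an intact membrane. You are permeabilizing with Tween-20, though, and an overnight incubation gives ample time to penetrate something well under a few microns across. The commonly used LAMP1 monoclonals also recognize the luminal domain. If yours does, any vesicles that stayed sealed would drop out of the denominator as well as the numerator.

Could the granzyme escape once the membrane is opened? It is packed onto a serglycin matrix, and you fix before adding detergent, so most should stay put. Nitrogen cavitation is also gentle enough to leave most granules intact. Granzyme A is abundant in loaded granules, so these should stand clear of the isotype gate, although vesicles holding only traces could be missed.

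In the other direction, two vesicles passing the laser together could create a false double positive, but you are diluting for single events. Titration, washing and single-stain compensation deal with the main sources of spurious fluorescence. LAMP1-positive lysosomes and late endosomes that lack granzyme A are true negatives and belong in your denominator.

I don't see a reason to expect a large bias either way. Your percentage should be a good approximation of the true share of LAMP1-positive vesicles in the preparation that contain granzyme A, and I would report it directly, with the mean and range across the three donors.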